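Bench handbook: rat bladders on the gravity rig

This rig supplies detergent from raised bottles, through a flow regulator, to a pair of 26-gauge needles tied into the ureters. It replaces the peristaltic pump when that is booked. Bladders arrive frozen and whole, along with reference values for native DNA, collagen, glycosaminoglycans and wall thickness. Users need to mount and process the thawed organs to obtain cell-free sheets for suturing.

The usual instinct is to let the bladder fill and overflow through the urethra. That thins the wall, costs about half the collagen and even more glycosaminoglycan, and leaves two to three times the DNA that open drainage does. A raised bottle can distend a bladder just as a pump can.

1. Remove the apex before opening the line. A free outlet matters most for both cleaning and preservation.
2. Leave the cut end hanging above the waste liquid, so nothing adds backpressure.
3. Set 3 ml/min by timed collection, and recheck it because flow falls as bottles empty.
4. If you see swelling or pooling, unblock or extend the cut. Extra detergent cannot make up for poor drainage.
5. Deliver 1% Triton X-100 (6 hours), deionized water (1 hour) and 1% SDS (2 hours) to remove cells, then deionized water (24 hours) to remove detergent.
6. Check your first sheets against the reference values and stain with DAPI, since these settings come from limited experience with pumps. Look for near-native matrix and no nuclear material.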